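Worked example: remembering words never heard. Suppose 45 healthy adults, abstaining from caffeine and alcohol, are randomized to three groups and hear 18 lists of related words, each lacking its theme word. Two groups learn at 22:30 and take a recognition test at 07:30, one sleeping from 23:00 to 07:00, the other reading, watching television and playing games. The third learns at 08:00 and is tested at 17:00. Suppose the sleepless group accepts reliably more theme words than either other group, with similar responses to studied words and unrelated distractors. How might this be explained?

Related words activate their missing theme, which later feels familiar. To reject it, a listener must distinguish having thought of a word from having heard it. Similar responses to studied words and unrelated distractors argue against general forgetting or a greater readiness to say yes.

Might cortisol, which influences retrieval, explain the difference instead? Both overnight groups are tested at 07:30, so they share the daily rhythm. The sleepers should be near their post-waking peak and the daytime group much lower, yet both accept fewer themes than the sleepless group, whose level probably lies between them. A quiet night of television and games is also a mild stressor, unlikely to exceed that peak. Cortisol therefore fits the pattern poorly.

Nor is an absence of sleep after learning sufficient, because the daytime group also stayed awake for nine hours. The increase is best attributed to sleep deprivation, probably because exhausted participants are worse at checking where a familiar word came from.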